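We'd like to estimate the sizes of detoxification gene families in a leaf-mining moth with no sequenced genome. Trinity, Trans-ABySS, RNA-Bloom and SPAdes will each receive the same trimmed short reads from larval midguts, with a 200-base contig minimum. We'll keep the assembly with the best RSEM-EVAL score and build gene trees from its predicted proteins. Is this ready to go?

Most people would first ask whether the assemblers get unequal input, but your shared reads and length cutoff take care of that.

I'm more interested in the fact that the whole decision is made under one set of terms. A result can be perfectly reproducible within those terms and move once they change. Stored rabbit sera can give much the same antibody potency on retesting, while a new cohort given the identical vaccine differs, for unexplained reasons.

Your score is like that one cohort, except that we know how it leans. RSEM-EVAL tends to reward completeness, and heavily duplicated or misassembled candidates can do well despite its size penalty. Surplus contigs could then appear in your trees as extra family members, suggesting expansions that never occurred.

So don't yet treat it as an impartial referee. TransRate can give nearly the reverse ranking. This varies from lab to lab, so run both on your reads to find out. Don't simply switch, because TransRate tolerates fragments, which also distort gene counts. Record BUSCO's single-copy, duplicated, fragmented and missing fractions, and count known proteins covered almost entirely by one contig. Real paralogs raise duplication too, so compare candidates with each other. Among those with similarly good full-length recovery, use the least redundant, and report both scores.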